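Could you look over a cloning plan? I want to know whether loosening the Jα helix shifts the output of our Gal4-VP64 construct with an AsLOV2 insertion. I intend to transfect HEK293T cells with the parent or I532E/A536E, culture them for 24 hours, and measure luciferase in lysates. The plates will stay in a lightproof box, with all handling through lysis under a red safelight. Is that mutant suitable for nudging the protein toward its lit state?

Yes, it is. The trouble with such mutants arises under hours of blue light, when I532E/A536E and the dark mimic C450V can both still change this switch's output substantially. Results on that differ between labs, so anyone illuminating them should check their own construct. Your cells, however, go from a lightproof box to lysis under red light. They never receive activating light, and residual light sensitivity therefore cannot affect your comparison.

Transfect equal amounts of the parent and mutant plasmids in replicate wells, with a normalization reporter. Include reporter-only wells to establish background. Harvest everything together, keep the luciferase readings within the linear range, and compare normalized output. A blot will tell you whether the two proteins are present at similar levels.

Describe the mutant as a partial shift toward the lit state, since it does not fully mimic illumination. That is all your question requires. You need no illuminated arm or additional dark mimic, so go ahead with the two constructs as planned.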